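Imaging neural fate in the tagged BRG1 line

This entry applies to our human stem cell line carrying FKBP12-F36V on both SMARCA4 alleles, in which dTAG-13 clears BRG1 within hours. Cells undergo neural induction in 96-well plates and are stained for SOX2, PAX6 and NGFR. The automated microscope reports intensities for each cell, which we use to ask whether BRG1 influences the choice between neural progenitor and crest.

The usual approach is to mix the degrader into the induction medium, but this can miss an early requirement. Even a quickly cleared protein is present when the cue arrives, and its chromatin effects may outlast it.

1. Give dTAG-13 or vehicle in pluripotency medium 24 hours before induction, so that depletion precedes the cue. This step matters most.
2. Stain spare wells at induction for BRG1, OCT4 and NANOG, to establish that cells are depleted yet still pluripotent.
3. Renew compound daily through day 9. This arm provides the main comparison with vehicle.
4. Begin other wells on days 0, 1, 2 or 3 and treat to the end, to learn how late depletion can start.
5. Wash pretreated wells on those same days, to learn how long it must last. Verify BRG1 recovery, since degraders can linger.
6. Score NGFR-positive cells lacking both SOX2 and PAX6, because average PAX6 can conceal a crest minority.

The 24-hour lead is borrowed from ACBI1 in one line, so use steps 4 and 5 to check the window here.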